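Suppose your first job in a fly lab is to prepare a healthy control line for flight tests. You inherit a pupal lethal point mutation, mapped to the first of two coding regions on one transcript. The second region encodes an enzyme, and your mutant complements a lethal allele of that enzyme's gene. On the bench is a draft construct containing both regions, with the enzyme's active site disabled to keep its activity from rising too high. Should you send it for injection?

Two proteins made from one message both depend on how well that message survives and is translated. One base change can therefore reduce both. Your complementation test only tells you that there is enough enzyme to stay alive, and flying may take more.

So restore the active site. Inject both coding regions intact, as they are naturally arranged, under a promoter known to rescue. A dead enzyme cannot make up a shortage, and a weak control would hide weakness in your experimental flies.

Is your enzyme actually depleted? The precedent is a single allele, moi^1, so you must measure. Run replicate westerns on wild-type, mutant and rescued larvae. Divide enzyme signal by loading signal, then divide by the wild-type ratio. A deficit that remains with the first gene alone and vanishes with both means the allele affects both.

Next, inspect every adult before excluding any, and test flight against background-matched wild type. And if excess still worries you, compare zero, one and two copies in wild-type flies with matched insertion-site controls.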